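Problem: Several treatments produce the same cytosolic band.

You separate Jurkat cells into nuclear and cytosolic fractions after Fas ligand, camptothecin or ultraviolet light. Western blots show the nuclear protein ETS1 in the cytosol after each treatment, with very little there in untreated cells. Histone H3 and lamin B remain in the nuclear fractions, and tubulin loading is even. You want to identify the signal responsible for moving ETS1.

Possible cause: Identical bands can reflect selective release under one treatment and nonspecific release under another, so looking for a common signal may mislead you. Histones and lamins can remain in nuclei that are losing soluble proteins.

What to do: Reprobe every treatment for a related protein of similar size and resting location, such as FLI1. If it might share the regulation being tested, choose an unrelated soluble nuclear protein. Keep extraction and harvest times matched, and include harvests before cells rupture.

For each protein, calculate C/(C+N) from background-subtracted cytosolic and nuclear bands, corrected to equal cell equivalents. Compare the shift with variation among untreated preparations. Because damaged nuclei can lose protein during extraction, also image both proteins in fixed cells under every treatment.

How to read it: Where ETS1 alone shifts, report selectivity relative to FLI1 for that treatment, and pursue the mechanism with inhibitors and genetics. Where both shift, report that release is not specific to ETS1. That pattern leaves the cause unknown, so test an inert nuclear reporter before calling it leakage.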